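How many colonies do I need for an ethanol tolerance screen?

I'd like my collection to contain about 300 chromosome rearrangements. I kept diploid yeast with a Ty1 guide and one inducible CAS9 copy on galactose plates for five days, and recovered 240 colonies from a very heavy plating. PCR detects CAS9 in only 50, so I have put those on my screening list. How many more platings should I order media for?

Put the 190 CAS9-negative colonies back on your list. Cutting probably caused their loss of the gene, so they are likely to have been altered before it stopped. Budget about three alterations per survivor apart from aneuploidy, just as for a brief pulse, with half being structural. That gives 240 × 3 × 0.5, or about 360 rearrangements, so you may already have enough. This yield is thinly supported, so sequence a handful first. If you need more, induce for two to four hours, which gives similar clones with far less killing.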